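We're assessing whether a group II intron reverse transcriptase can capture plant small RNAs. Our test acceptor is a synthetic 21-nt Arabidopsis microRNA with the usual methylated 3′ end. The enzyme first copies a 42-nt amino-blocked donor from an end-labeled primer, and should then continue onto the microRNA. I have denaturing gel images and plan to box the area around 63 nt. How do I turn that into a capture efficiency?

Credit that box only with the share that contains microRNA sequence. The enzyme can land midway along a second donor and make 63 nt without touching your acceptor. It can also use the blocked donor end, while free primer may start directly on template ends. If capture is weak, even modest background matters.

Begin with a gel containing the full reaction, a reaction lacking microRNA, and primer with microRNA but no donor. Quantify the finished donor copy together with its short non-templated tails as U. Quantify each zone above it as I, with no adjustment for length.

Next, elute the zones and sequence them. Avoid a microRNA-specific PCR primer, which would hide the unwanted molecules. For each zone, c is the number of reads with a properly primed, finished donor copy divided by total reads, and a is the number continuing from that copy into microRNA divided by total reads.

Efficiency in percent is 100 × Σ(I × a) / [U + Σ(I × c)]. Treat this as an unvalidated estimate, and look for approximate agreement between the donor-derived signal and your microRNA-free lane.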